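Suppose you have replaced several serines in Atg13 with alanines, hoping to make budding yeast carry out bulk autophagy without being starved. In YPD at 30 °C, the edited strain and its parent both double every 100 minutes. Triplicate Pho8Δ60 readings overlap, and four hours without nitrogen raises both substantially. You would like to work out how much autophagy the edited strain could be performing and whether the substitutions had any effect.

Begin with what a lysate contains. Its specific activity is background plus activated reporter, A. Autophagy supplies A at rate J, while growth spreads it through new protein at rate μ = ln 2/doubling time. These balance when J = μA, so A = J/μ.

For your cells, 1/μ is 2.4 hours. A hypothetical mutant working at a quarter of the starvation rate would show just 0.25 × 2.4/4, or 15%, of the starvation increase. Background scatter could conceal that. Sharing μ with the parent does not help, because the gap itself is divided by μ. The starved control looks convincing because its μ is nearly zero.

If growth stopped for t hours, A would become J(2.4 + t), roughly three to four times larger after four to eight hours. **The informative experiment is therefore to halt division while keeping cells fed.** Rapamycin would change J itself, so use hydroxyurea:

1. Maintain three or more cultures of each strain in exponential growth overnight at 30 °C. Include synthetic medium, which lowers μ and has the best support.
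2. Adjust to OD600 0.3, sample, and divide into thirds.
3. Mix nine volumes of one third with one volume of fresh 2 M hydroxyurea in matching medium, giving 200 mM. Keep another exponential with plain medium, and starve the last of nitrogen for four hours.
4. Follow OD to confirm slowing, and harvest 15–20 OD units from both fed portions at four and eight hours.
5. Normalize to protein. Induction predicts that only the mutant rises under arrest; a rising parent means that drug stress interferes.

Then test the assumptions. Sch9 Thr737 should remain phosphorylated compared with starved cells, showing active TORC1. Bulk uptake should require Atg17 but not Atg19, while Atg11 dependence cannot establish selectivity. Autophagic bodies in electron micrographs of untreated mutant pep4Δ cells establish drug independence.

Arrested cells can keep enlarging, so the calculated gain is a ceiling and you cannot extract absolute J. Dilution remains an inference from one hyperactive allele. Still, a flat result after arrest argues against induction, while your present result leaves it open.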